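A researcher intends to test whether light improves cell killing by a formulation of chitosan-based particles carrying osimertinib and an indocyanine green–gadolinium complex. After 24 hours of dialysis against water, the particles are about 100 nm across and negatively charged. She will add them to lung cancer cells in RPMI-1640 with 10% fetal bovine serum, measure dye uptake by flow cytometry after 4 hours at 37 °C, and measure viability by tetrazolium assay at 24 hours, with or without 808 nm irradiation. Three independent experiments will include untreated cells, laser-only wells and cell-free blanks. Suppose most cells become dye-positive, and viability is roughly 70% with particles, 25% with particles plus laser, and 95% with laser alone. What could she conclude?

If this conclusion turned out wrong despite clean controls, I would first suspect the viability readout. Residual dye could add absorbance, and bleaching could remove it, mimicking killing. However, indocyanine green absorbs mainly near 780 nm and weakly where formazan is read. Interference would have to account for about 40 percentage points, which is unlikely and should show in particle-containing blanks.

I would next consider dye transferring from particles to serum albumin. That is plausible over four hours, and flow cytometry cannot distinguish transferred dye from internalised or surface-bound particles. It limits the uptake claim, but leaves the comparison with and without light intact, since both groups receive the same preparation.

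If particles and laser acted independently, you would expect about 0.70 × 0.95, or 67% viability. The observed 25% is far lower.

She can conclude that the dye associates with most cells and that 808 nm light substantially increases the formulation's cytotoxicity, as measured by metabolic viability, while doing little alone. Heating or photochemistry from the dye is the likely cause. Claiming synergy with osimertinib or light-triggered drug release would need further comparisons, starting with drug-free particles with and without irradiation.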